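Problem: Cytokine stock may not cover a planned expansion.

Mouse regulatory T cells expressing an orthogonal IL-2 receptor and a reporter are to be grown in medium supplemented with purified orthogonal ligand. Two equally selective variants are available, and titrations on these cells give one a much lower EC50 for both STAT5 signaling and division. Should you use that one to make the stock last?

Check how the ligand reaches the receptor. When the two are expressed as a single tethered protein, the more potent variant can support cells worse, and you need to screen ligands and linkers without added cytokine. Your cells carry only the receptor and take their ligand from the medium, so that reversal doesn't apply. The more potent variant will drive signaling and proliferation at lower concentrations. Read the concentration you need from its proliferation curve, multiply by the total volume of all feeds, and use that variant.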